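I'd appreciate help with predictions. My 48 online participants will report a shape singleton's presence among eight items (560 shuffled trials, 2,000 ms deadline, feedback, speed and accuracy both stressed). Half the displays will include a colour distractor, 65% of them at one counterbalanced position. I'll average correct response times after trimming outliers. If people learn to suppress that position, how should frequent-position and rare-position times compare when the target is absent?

Consider what your participant sees on a target-absent trial with a distractor. All the shapes match, and the only thing that stands out is the coloured item. It draws attention and suggests that something odd is present, so they have to reject it before answering no. If its position has been suppressed, it produces a weaker signal and less checking. Because the trials are shuffled, they cannot know beforehand that the target will be absent, so the learned bias should be in place on these trials too.

The main thing that could reverse this is early quitting. A salient distractor can prompt people to abandon a search sooner, in which case a less suppressed, rare-position distractor might produce faster absent responses. That matters most in difficult, item-by-item search, where stopping early saves a lot of time. A shape singleton among eight items should largely pop out, leaving little search to cut short, so I would expect the cost of rejecting the distractor to dominate. Early quitting would show up as absent responses that are faster with a distractor than without one, together with more missed targets.

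Your participants will also meet immediate location repeats more often at the frequent position, on about 32.5% of its trials versus 2.5% at rare positions. A repetition benefit of roughly 30 ms would contribute about 9 ms. That could inflate the difference modestly, and you can check it by dropping those repeats.

If people learn to suppress that position, I would predict faster correct target-absent responses with the distractor at the frequent position than at rare positions, roughly by a few tens of milliseconds or somewhat less. Distractor-free trials should be fastest, or close to the frequent-position trials, and false alarms should be equal or lower at the frequent position.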